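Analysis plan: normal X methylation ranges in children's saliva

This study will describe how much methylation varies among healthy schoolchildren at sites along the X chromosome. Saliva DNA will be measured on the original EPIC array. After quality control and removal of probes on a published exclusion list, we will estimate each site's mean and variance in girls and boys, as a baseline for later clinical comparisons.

Because polymorphic-probe lists vary widely in X coverage, applying one unchecked could leave genetic artifacts in our variance estimates. We will therefore document the list's SNP reference, link its identifiers to the manifest, and count those on the X.

The list will be accepted if its reference is recent and it flags approximately 170–250 X probes at minor allele frequencies above 1%. Should the reference be old, or the count be zero or merely a few dozen, we will supplement it with Zhou 2017 and obtain a new count before estimating any baseline.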